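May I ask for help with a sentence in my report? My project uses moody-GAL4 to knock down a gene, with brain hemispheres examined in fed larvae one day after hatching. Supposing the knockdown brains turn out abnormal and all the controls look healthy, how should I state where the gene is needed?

"Required in subperineurial glia" would go too far. Besides most of those cells, the driver labels almost half the neuropil glia at that age, and the knockdown most likely extends to them.

Before writing, examine a nuclear reporter in about ten Repo-stained hemispheres under your assay conditions. Identify the subtypes anatomically, then count the labeled cells in each. This tells you which populations to mention, though it cannot pick the culprit. If the usual pattern appears, write: "The gene is needed in cells expressing moody-GAL4, among them subperineurial glia and a subset of neuropil glia."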